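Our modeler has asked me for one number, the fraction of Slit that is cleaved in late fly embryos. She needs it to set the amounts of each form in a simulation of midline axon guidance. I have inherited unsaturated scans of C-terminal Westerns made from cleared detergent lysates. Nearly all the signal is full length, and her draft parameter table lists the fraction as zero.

Ordinarily I would calculate fragment / (fragment + full-length), but that estimates the steady-state cleaved fraction only if both forms are recovered and detected comparably. A fragment discarded with the pellet would give her a false zero.

I also can't assume where it runs. Labs get conflicting results, still unexplained: either a clear band around 80 kDa without collagenase, or hardly anything until collagenase uncovers one around 40 kDa. I need to find out which, if either, applies here.

First I'll search both regions and reprobe for the N-terminal piece at about 150 kDa. Finding it would rule out zero. If its partner stays missing, I won't blame degradation yet. I'll gently dissociate fresh embryos, blot the medium, and incubate washed cells with and without collagenase, blotting supernatants and pellets. I'll also try hot SDS on the detergent-insoluble material and check that collagenase doesn't make the fragment from soluble Slit.

Release by digestion would suggest matrix retention without quantifying it. For now, she should treat the fraction as unknown and simulate a range.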